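When does subtracting a control remove the answer? Consider immune cells migrating out of a collagen droplet toward an attractant. Control droplets have attractant added equally inside and out, yet their cells can also head outward, perhaps because adsorption to collagen recreates a slight gradient. Subtraction then takes away some true directed movement.

Or consider a kinase inhibitor tested beside an isomer that cannot inhibit the enzyme. In certain leukemia lines the isomer is the deadlier compound, and nobody knows why. Subtract its toll, and the inhibitor would appear protective.

The mechanisms need not be related. Both controls push the measurement the way the treatment does.

Exercise.

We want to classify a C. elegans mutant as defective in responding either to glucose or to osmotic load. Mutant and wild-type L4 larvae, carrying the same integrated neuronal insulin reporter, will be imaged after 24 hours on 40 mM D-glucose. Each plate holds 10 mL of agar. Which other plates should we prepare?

Solution. Many would pick L-glucose to represent osmotic load. But as the uniform droplet may retain a gradient, L-glucose retains part of the stimulus, glucose's chemistry, and like the inhibitor's isomer it is biologically active. At 40 mM it lowers a neuronal insulin reporter, as D-glucose does and sorbitol does not. A mutant blind to both glucoses could therefore be misfiled as an osmotic mutant.

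L-glucose can test the need for metabolism, but osmolarity needs its own control. From the first experiment, give both strains water, D-glucose, L-glucose and sorbitol plates, using 400 µL of water or 1 M stock per plate. Compare each glucose directly with sorbitol within each strain. If those differences are clear in wild type and demonstrably smaller in the mutant, favor a defect in responding to glucose, however alike the two glucoses look.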